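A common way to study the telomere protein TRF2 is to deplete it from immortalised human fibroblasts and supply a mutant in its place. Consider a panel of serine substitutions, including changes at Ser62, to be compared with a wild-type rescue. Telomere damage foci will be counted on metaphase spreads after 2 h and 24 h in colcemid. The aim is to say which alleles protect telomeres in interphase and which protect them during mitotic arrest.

For each new allele, also count telomeric γH2AX foci directly in untreated interphase nuclei. Foci on 2 h spreads are usually read as inherited from interphase, but in these fibroblasts Ser62 mutants allow them despite protecting interphase telomeres. Spreads alone would assign those alleles a defect they do not show.

Compare mutant with wild-type rescue within each assay, using depleted cells without rescue as the positive control. Report the 2 h and 24 h counts separately, since subtraction discards any mitotic damage already present. Classify interphase protection from the nuclei.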